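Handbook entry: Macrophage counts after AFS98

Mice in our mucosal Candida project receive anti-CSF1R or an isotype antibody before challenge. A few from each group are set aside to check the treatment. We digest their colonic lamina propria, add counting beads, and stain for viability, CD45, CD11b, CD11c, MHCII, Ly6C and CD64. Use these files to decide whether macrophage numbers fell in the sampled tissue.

A quick CD64 gate would miscount dendritic cells as macrophages in acutely infected tongue, where brief blockade removes CD64-high Langerin⁺ dendritic cells while macrophage-like cells persist. These samples are colon, where CD64 is an established macrophage marker, so proceed normally.

1. Gate live CD45⁺CD11b⁺CD64⁺ cells, because this separates the colonic macrophage lineage from dendritic cells.
2. Keep Ly6C⁻MHCII⁺ events to exclude monocytes.
3. Calculate absolute numbers from the beads, because percentages shift with other populations.
4. Compare with isotype controls, and read a clear fall as macrophage depletion.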